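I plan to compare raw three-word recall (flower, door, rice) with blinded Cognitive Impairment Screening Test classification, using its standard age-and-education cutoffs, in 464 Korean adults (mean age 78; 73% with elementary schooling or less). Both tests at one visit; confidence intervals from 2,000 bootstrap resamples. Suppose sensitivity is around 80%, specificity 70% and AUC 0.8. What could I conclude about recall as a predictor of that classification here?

Your recall score is raw while the reference allows for age and schooling, so an older person with little education could fail recall yet be classified as normal. With 73% having elementary schooling or less, that could account for some of the 30% false-positive rate. It would complicate a claim about true impairment, but your target is the adjusted classification itself. Those disagreements are real prediction errors and belong in your specificity.

Both tests also assess memory at the same visit, so shared content and the person's state that day will contribute to agreement. That is legitimate for concurrent prediction, since your three words are scored separately and the classification is blinded.

You could conclude that raw three-word recall predicts the screening classification moderately well in this population. At your cutoff it detects about four in five people classified as impaired and flags about three in ten classified as normal. If roughly a quarter to a half screen positive, the AUC's 95% interval should be roughly 0.75 to 0.85. Report the cutoff and the predictive values at your observed prevalence, and describe the result as agreement with a screening test rather than accuracy for diagnosing dementia.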